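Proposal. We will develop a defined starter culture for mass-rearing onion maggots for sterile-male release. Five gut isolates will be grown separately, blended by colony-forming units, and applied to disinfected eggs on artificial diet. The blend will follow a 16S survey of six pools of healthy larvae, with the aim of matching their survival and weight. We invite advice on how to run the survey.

Review. Your sequencing percentages will become production quantities, so it matters what they count. An assay of something that cells hold in widely varying amounts will skew any blend specified in cells.

RNA may look attractive for finding living bacteria, but it has just this weakness. It can overweight the leading genus or promote another, and every rearing tray would inherit the error, possibly at a heavy cost in larvae.

Please specify DNA. Identical strains can support larvae when blended from a DNA profile, yet push survival below germ-free levels when blended from RNA. Bead-beat the pools, amplify V3–V4, and divide each member's mean abundance by the five-member total. Mix those volume fractions from suspensions of equal viable density. As results are inconsistent across labs, pilot the blend against natural-community and germ-free dishes before scaling up. Judge it on survival and weight, because eggs can hatch normally under a harmful mixture.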